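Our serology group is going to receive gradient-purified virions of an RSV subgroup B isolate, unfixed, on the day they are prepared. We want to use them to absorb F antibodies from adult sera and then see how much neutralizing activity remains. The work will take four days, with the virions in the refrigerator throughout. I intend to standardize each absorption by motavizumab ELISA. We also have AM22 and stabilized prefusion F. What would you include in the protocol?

Find out first whether the virions keep their prefusion F for those four days. Some crude, unfixed RSV stocks start with little and lose nearly all of it within three days at 4 °C. Whether purified subgroup B particles do so hasn't been established. If yours did, they would leave prefusion-specific antibodies in the serum, and you could wrongly attribute the remaining neutralization to other targets. Motavizumab measures total F and would hide the change.

1. Ask the supplier to avoid sonication, and use a pilot portion before committing your sera.
2. Set up a sandwich ELISA with AM22 for prefusion F and motavizumab for total F. Use a capture antibody that blocks neither, and make sure both detectors recognize your isolate's F.
3. Titrate the virions beside the stabilized standard on arrival and after one, three and four refrigerated days.
4. Choose a linear-range absorbance for each detector. Multiply the standard concentration giving that absorbance by the sample's dilution factor at the same absorbance.
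5. Divide the AM22 concentration by the motavizumab concentration, and follow this ratio over time.

If the ratio starts high and holds, use the refrigerator as planned. If it starts low, ask for a change in harvest or handling. If both signals decline, investigate antigen loss or poor capture.

If the ratio falls, do the absorptions on the day a fresh preparation arrives. Should that be impractical, the first thing to try is fixing fresh virions at 25 °C for 24 hours, with a formaldehyde series centered on 0.05%. Dialyze into 550 mM sodium chloride, confirm inactivation separately, and repeat the time course. Reject concentrations that suppress both signals, and return the particles to assay buffer before adding serum.

Then run the absorptions with whichever preparation holds its ratio, matching them by the amount of prefusion F.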